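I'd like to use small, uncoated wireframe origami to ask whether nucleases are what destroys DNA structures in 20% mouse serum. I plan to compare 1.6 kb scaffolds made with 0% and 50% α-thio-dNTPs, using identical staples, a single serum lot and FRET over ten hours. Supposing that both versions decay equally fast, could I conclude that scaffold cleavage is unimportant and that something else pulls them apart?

Variation between serum lots is the usual objection, and using a single lot removes it.

The harder problem is that you sample only none and a great deal of an intervention. If its benefit rises and then falls, those two points can look alike and conceal a peak. In subtractive hybridization, which enriches sequences that differ between samples, a longer first annealing helps until it exhausts the strands needed for the second, and then the library can vanish.

Your intervention likewise undermines a later step. Scaffold made at 50% is synthesised adequately but folds poorly, perhaps owing to weaker base pairs, and the resulting particles degrade easily. Equal decay could mean that bad assembly has cancelled the chemical protection. You might dismiss scaffold cleavage when it matters considerably.

So that conclusion wouldn't follow. Make your test scaffold at 20%, with each base supplied as 160 µM normal and 40 µM α-thio nucleotide. Around 15–20%, ten-hour survival reaches its maximum of about half, compared with a quarter for plain scaffold. Don't compromise at 35%, where folding is already affected, or rely on additional staples, which make no visible difference. Confirm by microscopy that both versions fold comparably before you interpret their decay.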